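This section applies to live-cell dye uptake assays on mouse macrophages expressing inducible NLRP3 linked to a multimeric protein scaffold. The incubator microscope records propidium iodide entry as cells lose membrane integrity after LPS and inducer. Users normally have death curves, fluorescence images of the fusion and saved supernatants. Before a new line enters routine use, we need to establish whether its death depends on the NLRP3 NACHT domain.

1. Look for puncta and IL-1β release without nigericin. Together they warn that MCC950 may fail despite a wild-type sequence and dosing before induction, probably because clustering loosens the closed state that the drug stabilizes.

2. Never judge such a line by MCC950 alone. Also titrate CY-09 (1.5–6 µM), oridonin (0.5–2.5 µM) and G5 (0.3–1.25 µM), because their different mechanisms can still suppress clustered NLRP3.

3. Dose 30 minutes before stimulation and calculate 100 × treated/vehicle at about 11 hours. Do this for IL-1β too, because dye entry also reports drug toxicity.

4. Include R258W and nigericin-treated wild-type cells. Both should respond to MCC950, which rules out a bad stock.

5. Reject doses that inhibit a trimerized pyrin domain, since that construct has no NACHT to target.

6. Test a Walker A version of the fusion to establish whether it needs ATP binding. Loss of activity, together with sensitivity to the other compounds, supports NACHT dependence.

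Repeat these checks for every scaffold, because the evidence covers few designs and the mechanism is inferred.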